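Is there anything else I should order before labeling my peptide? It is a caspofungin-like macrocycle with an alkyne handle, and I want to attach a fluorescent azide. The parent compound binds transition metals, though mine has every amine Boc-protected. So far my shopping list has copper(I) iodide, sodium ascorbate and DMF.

Order 2,2′-bipyridine and use it on your first run. A metal-binding peptide can give no click product even after Boc protection, probably because its clustered amides and hydroxyls sequester the catalyst. A ligand helps keep copper active. Try premixing copper(I) iodide and bipyridine at 0.2 equivalents apiece, then adding them to your reactants with 0.4 equivalents of ascorbate under argon. Those amounts may need adjusting. Evidence is sparse and some labs manage without a ligand, so compare tiny reactions with and without it by LC-MS at two hours.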